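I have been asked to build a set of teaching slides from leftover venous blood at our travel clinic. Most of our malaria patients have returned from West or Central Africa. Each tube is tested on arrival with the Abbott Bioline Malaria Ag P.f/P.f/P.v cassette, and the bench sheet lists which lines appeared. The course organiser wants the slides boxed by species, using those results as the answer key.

The label I need to think about is the one for tubes showing only T2. That line is sold as falciparum pLDH, but T2 alone appears to be the usual result for P. malariae and P. ovale, probably because the enzymes share epitopes. Our travellers could have either. If I copied the cassette's label, students could learn malariae morphology under the name falciparum.

I will mark those tubes "malaria positive, species unresolved" and keep their slides out of the falciparum box, even as temporary entries. A dark band will not change my mind, since malariae can give a stronger line than a heavy falciparum infection. T1, with or without T2, can be logged as falciparum, and T3 alone as vivax, although either may conceal a second species.

I will save a pretreatment blood spot from each patient for four-species PCR. Any ovale result goes back to the clinician, who must consider relapse prevention.

Laboratories disagree about this cross-reaction, and ovale evidence is sparse, so I will tabulate our line patterns against PCR before writing the key.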